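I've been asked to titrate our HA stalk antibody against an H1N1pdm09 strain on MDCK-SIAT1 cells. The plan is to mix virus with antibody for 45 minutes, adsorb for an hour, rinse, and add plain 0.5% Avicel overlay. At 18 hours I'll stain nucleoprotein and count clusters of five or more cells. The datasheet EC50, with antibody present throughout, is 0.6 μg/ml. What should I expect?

My inhibitor leaves after the first hour on the cells, but the thing I count takes all night to form. When a readout needs several successive steps, an inhibitor can lower it by acting at any of them, and removing it early forfeits whatever it would have done later.

Here a cluster needs entry and then spread. Any virion that slips past the antibody gets to spread unopposed, whereas the datasheet assay kept the pressure on. Stalk antibodies probably bind newly made HA on infected cells and hinder the progeny, so I expect a higher EC50. The size can't be reasoned out, but the one antibody for which it is known loses about tenfold. If mine is similar, I'd get around 6 μg/ml and might blame a perfectly good vial.

So potency in this assay can depend mainly on antibody in the overlay, and I'll put it there at full final concentration, in eight threefold steps from 30 to 0.014 μg/ml. Preincubation may even be dispensable. To find out, I'll run continuous, overlay-only and washout schedules in triplicate, taking the washout series up to 60 μg/ml. If the overlay-only EC50 matches the continuous one within replicate variation, I'll drop the preincubation.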